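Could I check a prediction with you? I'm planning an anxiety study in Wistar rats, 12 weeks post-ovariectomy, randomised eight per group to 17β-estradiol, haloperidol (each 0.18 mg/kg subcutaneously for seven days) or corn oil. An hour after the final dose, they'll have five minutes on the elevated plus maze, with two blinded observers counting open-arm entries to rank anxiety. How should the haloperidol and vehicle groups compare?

An open-arm entry requires both a willingness to go into an exposed space and enough movement to get there. The count therefore ranks anxiety only if the groups are about equally active.

The main concern is haloperidol's motor effect. A subcutaneous dose of 0.18 mg/kg should occupy most striatal D2 receptors, roughly 80% or more, which suppresses exploration and approaches the cataleptic range. An oil vehicle may slow absorption, but substantial blockade is still likely at one hour, and seven daily doses are unlikely to produce enough tolerance to remove it. As an illustration, a vehicle rat making 12 entries, three of them open, and a haloperidol rat making four, one of them open, both choose the open arms 25% of the time. Their scores would nevertheless differ threefold. Motor suppression of that order is plausible here and could outweigh a real reduction in anxiety.

A second concern is a floor effect, since rats long deprived of ovarian hormones tend to avoid the open arms already. If controls make only one or two open entries, a further fall will be hard to detect. That would shrink the difference without changing its expected direction.

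The haloperidol group will most likely make fewer open-arm entries than the vehicle group and so be ranked as more anxious, even if its anxiety is unchanged. To separate the two effects, the study should record closed-arm entries, express open entries as a percentage of all entries, measure open-arm time, and follow the maze with an open-field activity test. Percentages and times also become unreliable when an animal barely moves, so a conclusion about haloperidol and anxiety will probably require a lower dose, shown in a pilot to leave locomotion intact.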